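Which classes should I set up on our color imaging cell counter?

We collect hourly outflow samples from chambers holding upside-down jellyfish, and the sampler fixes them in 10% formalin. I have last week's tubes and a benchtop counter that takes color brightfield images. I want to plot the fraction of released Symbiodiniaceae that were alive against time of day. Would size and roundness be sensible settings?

Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue, while those already dead absorb it. So use size and shape to find symbionts, then classify by color, since dead ones can be perfectly round. Stain your existing samples at 0.16% final concentration for five minutes, image them, and divide golden-brown cells by brown plus blue cells. This is not widely validated, so set thresholds using healthy and heat-killed symbionts fixed and stored like yours, then check known mixtures. Settle for reporting intactness only if those controls won't separate.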